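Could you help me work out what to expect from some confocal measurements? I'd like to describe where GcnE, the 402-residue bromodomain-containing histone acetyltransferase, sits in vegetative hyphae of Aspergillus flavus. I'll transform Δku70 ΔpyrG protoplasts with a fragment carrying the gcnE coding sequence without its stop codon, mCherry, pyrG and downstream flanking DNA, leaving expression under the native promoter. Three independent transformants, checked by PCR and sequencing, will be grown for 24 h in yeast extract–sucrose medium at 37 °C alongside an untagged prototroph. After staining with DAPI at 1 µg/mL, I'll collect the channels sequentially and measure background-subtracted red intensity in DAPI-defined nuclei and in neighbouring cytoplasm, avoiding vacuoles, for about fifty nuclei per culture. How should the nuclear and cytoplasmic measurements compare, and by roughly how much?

Nuclei should be clearly brighter than neighbouring cytoplasm in all three transformants. My rough estimate is three- to tenfold after background subtraction, with the direction much more certain than the size.

GcnE is the Gcn5-type catalytic subunit of the SAGA and ADA complexes, which act on chromatin, so red signal should coincide with DAPI. Native expression will give modest brightness, and the cytoplasm may barely exceed the autofluorescence of your untagged strain. That small denominator makes the exact ratio variable.

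Could mCherry distort the picture? It would have to block nuclear import or retention, and a subtle loss of acetyltransferase activity would not ordinarily do that. The tag follows the C-terminal bromodomain and leaves the catalytic and Ada2-binding regions intact, and Gcn5 proteins generally tolerate tags at that end. It is also unlikely to create nuclear enrichment, since mCherry alone spreads through both compartments.

Expect distinct red nuclei along faint hyphae, with no corresponding enrichment in the untagged control.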